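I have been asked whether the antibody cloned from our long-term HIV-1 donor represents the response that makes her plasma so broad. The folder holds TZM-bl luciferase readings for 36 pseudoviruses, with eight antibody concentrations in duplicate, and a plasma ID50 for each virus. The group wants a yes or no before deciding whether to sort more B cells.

I should check plateaus first. A curve flattening at 40% has no IC50, so IC50 coverage could make me dismiss the right antibody. If several level off near or below 50%, I will score every virus at absolute 20% inhibition: IC20 = m × [20/(T − 20)]^(1/h), using the fitted midpoint m, free plateau T and slope h. Sensitivity requires reproducible, dose-dependent crossing within the tested range. An irrelevant antibody must stay negative, and weak antibodies must stay narrow. Overlap with plasma-sensitive viruses and a strongly negative Spearman correlation with ID50, with resistant viruses tied as least potent, would support a shared specificity.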